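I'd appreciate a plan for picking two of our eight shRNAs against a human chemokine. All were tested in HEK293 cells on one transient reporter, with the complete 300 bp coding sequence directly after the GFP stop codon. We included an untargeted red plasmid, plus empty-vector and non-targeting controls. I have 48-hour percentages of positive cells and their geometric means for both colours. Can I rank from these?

Yes, rank all eight on your existing reporter. Understated knockdown and position bias are concerns when inserts run to kilobases, which warrants splitting them into 400–650 bp pieces. Yours is only 300 bp, so every site already sits near GFP.

Multiply percentage positive by geometric mean to obtain green (G) and red (R) indices. Compute knockdown as 100 × [1 − (G/G₀)/(R/R₀)], with empty vector supplying G₀ and R₀. Take the best two, ideally exceeding 75% with steady red signal, and confirm them on the chemokine's own mRNA.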